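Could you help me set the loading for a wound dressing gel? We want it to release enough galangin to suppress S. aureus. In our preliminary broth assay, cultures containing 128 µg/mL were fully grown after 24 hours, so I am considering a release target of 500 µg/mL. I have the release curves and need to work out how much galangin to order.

Raising the target now could take you further from an effective dose. Galangin can permit growth at merely two to four times its MIC, so your result doesn't show that the MIC exceeds 128 µg/mL.

First, assay doubling concentrations from 8 to 512 µg/mL and score each well. Labs report mixed results, so replicate this with your own strains. Base the loading on whichever range reliably prevents growth, respecting any upper limit. If you substitute another flavonol, give it its own series, since some need more or kill without regrowth.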